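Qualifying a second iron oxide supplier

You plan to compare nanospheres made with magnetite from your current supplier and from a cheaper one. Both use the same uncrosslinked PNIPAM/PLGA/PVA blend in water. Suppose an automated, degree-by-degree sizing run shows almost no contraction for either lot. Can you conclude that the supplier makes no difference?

Such flat traces arise when repeated holds carry responsive spheres slowly through their transition. They finish larger, with almost all their contraction hidden, so good and poor lots can look alike.

Retest at equal concentrations. Measure at 25 °C, ramp nonstop to 60 °C and remeasure; about 13 °C/min with 30 seconds of settling is suitable. Use the same rate for both lots, record it, and confirm recovery on cooling. Compare transition temperatures in separate stepped runs. Judge each supplier's spheres for shrinkage by the nonstop ramp.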